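When you make lysophosphatidic acid (LPA) by digesting phosphatidic acid (PA) with commercial bee venom phospholipase A2 (PLA2), you may get more than LPA and fatty acid. With a fluorescent, ether-linked PA, the digest can also contain a product that migrates as monoglyceride on TLC, in amounts that are not established. If monoglyceride forms in your digest, equating PA lost with LPA made overestimates yield and carries an unrecognized lipid into later assays, where a fatty acid control will not account for it.

A possible explanation is that contaminating phosphatase dephosphorylates the new LPA, although the product could instead come from an impurity in the PA or its breakdown. Either way, a 32P tracer would hide it, because monoglyceride has no phosphate and any released phosphate washes into the aqueous phase. One radioactive LPA spot with no remaining PA in the organic extract therefore proves neither purity nor quantitative yield.

A crude 32P digest is still fine as a position marker for autoradiography. Calculating recovered LPA from its own counts and the starting PA's decay-corrected specific activity also remains valid, as does using LPA that has been purified and measured directly.

Whether monoglyceride appears with ordinary diacyl PA, other enzyme sources or preparative digests containing calcium is not established, so run a small pilot whenever composition matters. Incubate unlabelled PA with and without your enzyme under your intended conditions. Run both extracts on one TLC plate in hexane/diethyl ether/acetic acid, about 60:40:1, since neutral lipids crowd near the front in phospholipid solvents. Include a monoglyceride standard loaded at the smallest amount that would matter in your assay, and stain with primuline. The standard must run clear of the origin, where PA and LPA stay, so use more ether if needed.

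If the standard is visible and neither extract shows monoglyceride, proceed as usual. If both show it, check your substrate and handling first. If only the digest does, purify the LPA. Preparative TLC is one way to do this, after which you can recheck the product by staining. To reduce monoglyceride formation itself, the first things to try are a shorter digest, less enzyme or a purer preparation, though their benefit is not established.

Before using a digest as a source of LPA, check it for monoglyceride on a stained plate, and measure the recovered LPA itself, by its own counts or by phosphate assay after isolation.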